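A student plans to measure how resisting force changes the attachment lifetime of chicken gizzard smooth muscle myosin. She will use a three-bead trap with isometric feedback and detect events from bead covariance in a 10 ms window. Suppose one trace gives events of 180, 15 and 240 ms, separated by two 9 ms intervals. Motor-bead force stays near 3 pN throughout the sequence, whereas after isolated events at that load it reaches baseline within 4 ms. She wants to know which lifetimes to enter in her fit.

**1. Why shouldn't she just discard the 15 ms event and enter the other two?**

Real release lets force relax within 4 ms here, yet force holds through both 9 ms gaps. That argues for treating the sequence as one attachment. Anything that moves both beads together can raise covariance, and under feedback a brief rise can be scored as detachment even by peak-to-peak detection. This is known from a passing observation with human β-cardiac heavy meromyosin on one instrument, and its cause is unsettled. For gizzard myosin it is a possibility to test against force. False endings would shorten lifetimes and place baselines under load, which can distort the fitted load dependence.

**2. How should she process the full data set?**

She should fit two Gaussians to the covariance values from 30 s of recording and select events that go from unbound to bound and back. Starts and ends are timed at the threshold that best separates the distributions.

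Next comes the essential comparison. She overlays motor-bead force from gaps under 20 ms, twice the window, on clear detachments at similar loads, with baseline tolerance taken from nearby unbound stretches. Near zero load, force cannot separate the two. Where force holds longer than after real release, she merges across gaps that are both under 20 ms and without a return to baseline.

Only afterward does she discard events under 20 ms. She averages force from 2 ms after attachment to 2 ms before final detachment and subtracts the baseline 4 ms after that detachment, confirming relaxation across her load range.

**3. What should she enter and report?**

The rule is workable but unvalidated, and merging real rebindings would inflate lifetimes. She should therefore check the gap limit against her own relaxation and rebinding times, and report both merged and unmerged fits with the fraction merged. Both gaps in this trace qualify, so her main fit should receive one lifetime of 180 + 9 + 15 + 9 + 240 = 453 ms.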